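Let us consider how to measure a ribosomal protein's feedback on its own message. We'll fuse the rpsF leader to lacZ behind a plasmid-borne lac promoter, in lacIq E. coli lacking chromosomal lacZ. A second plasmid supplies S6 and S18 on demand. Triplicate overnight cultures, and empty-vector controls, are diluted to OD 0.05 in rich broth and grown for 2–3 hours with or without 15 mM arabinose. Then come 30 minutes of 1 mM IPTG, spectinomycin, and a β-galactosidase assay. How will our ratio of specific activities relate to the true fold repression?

If the ratio proved wrong despite normal controls, the likeliest hidden step would be the overnight culture. A plasmid-borne lac promoter leaks, and stable β-galactosidase made before arabinose addition cannot be repressed afterwards. Empty-vector controls would not reveal the resulting compression.

However, lacIq keeps leakage low, and growth from OD 0.05 dilutes the inherited enzyme roughly tenfold. Leakage after S6 and S18 accumulate is itself repressed, because it uses the same leader. Meanwhile, 30 minutes of IPTG is about one doubling, giving roughly half the fully induced level. If the overnight activity were a few percent of that full level, the inherited background would be roughly 1% or less of the unrepressed reading.

With a background fraction b and true repression R, the measured ratio is (1 + b)/(1/R + b). At b = 0.01, tenfold repression reads as about ninefold, whereas hundredfold reads as about fiftyfold. Halving a tenfold effect would require b above 0.1, which is unlikely here.

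The ratio of activity without arabinose to activity with it, corrected by the empty-vector ratio, should therefore closely approximate the true fold repression, erring slightly low. Only very strong repression would be substantially understated, and subtracting matched samples without IPTG would correct that.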